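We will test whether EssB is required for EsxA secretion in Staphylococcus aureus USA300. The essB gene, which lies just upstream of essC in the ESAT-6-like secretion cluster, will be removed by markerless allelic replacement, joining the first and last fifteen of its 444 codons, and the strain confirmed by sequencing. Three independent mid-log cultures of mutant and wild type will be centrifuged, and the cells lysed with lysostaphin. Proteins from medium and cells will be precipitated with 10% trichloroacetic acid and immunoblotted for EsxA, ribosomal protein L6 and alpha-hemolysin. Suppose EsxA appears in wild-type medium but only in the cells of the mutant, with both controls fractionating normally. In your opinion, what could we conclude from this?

My first thought is that essC lies immediately downstream and is itself needed for secretion, so losing its expression would give the same blot. How likely is that here? The deletion removes 414 codons, about 1.2 kb, and leaves a 30-codon reading frame with its normal start and stop. There is no cassette, terminator or frameshift. The last 45 nucleotides remain, comfortably covering the roughly 15–20 upstream nucleotides a ribosome needs to initiate at essC, so translational coupling should survive too. Polarity would require an essential internal promoter or an unexpected change in RNA stability that sharply reduced EssC. That is possible, but unlikely with this design.

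Next I ask whether EsxA could be secreted but missed. It is only about 11 kDa and dilute in the medium, so precipitation and transfer may be incomplete. However, the wild-type sample shows that the procedure recovers it, and normal alpha-hemolysin argues against a general loss of protein from the mutant medium. Its presence in mutant cells also shows that it is still made. If the wild-type band is roughly ten times the detection limit, a blank lane means a fall of at least about 90%, although it cannot prove zero export.

Could the wild-type signal be leakage instead? Lysis of even a few percent of the cells should release detectable amounts of an abundant ribosomal protein, and L6 stays with the cells. Lysis therefore explains the difference poorly.

I would conclude that EssB is required for detectable EsxA secretion in USA300 under these growth conditions, and that the defect lies in export, with EsxA synthesis and general Sec secretion still working. Restoring essB on a plasmid would be the usual confirmation, and I expect it to rescue. The result does not tell me whether EssB contacts EsxA directly or supports assembly of the secretion machinery.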